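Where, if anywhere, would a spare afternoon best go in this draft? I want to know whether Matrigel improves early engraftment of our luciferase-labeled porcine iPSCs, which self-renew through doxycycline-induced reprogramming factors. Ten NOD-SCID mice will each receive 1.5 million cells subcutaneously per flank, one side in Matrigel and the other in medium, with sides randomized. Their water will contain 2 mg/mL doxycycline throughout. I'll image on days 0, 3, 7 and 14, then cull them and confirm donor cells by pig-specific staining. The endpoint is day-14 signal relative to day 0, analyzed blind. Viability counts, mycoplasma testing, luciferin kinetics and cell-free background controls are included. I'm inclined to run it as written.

Subcutaneous engraftment assays for pluripotent cells grew up around lines that sustain their own pluripotency network. Yours depend on induced factors, so moving them from culture into a mouse could withdraw their support and make both flanks fail. Doxycycline at 2 mg/mL throughout addresses that difference. It is a usual dose for inducing transgenes in vivo, and the drug can diffuse from tissue fluid into a small graft before vessels arrive. Differences in drinking affect both flanks of a mouse together.

Does light still track cell number when one graft sits in a gel? That relationship relies on comparable access to substrate, and Matrigel could delay luciferin arrival, particularly on day 0, which supplies your denominator. Your kinetics control already covers the timing, while the cell-free controls cover background. The day 3 and day 7 images will also help distinguish an initial offset from a difference that develops over time.

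Could the signal come from something other than the graft? Firefly luciferase needs ATP, so dead cells contribute little for long, and pig-specific staining independently confirms donor tissue. Some surviving cells may have differentiated, but they still count toward engraftment. Likewise, the day-14 ratio combines survival and proliferation, which is acceptable because you are asking whether Matrigel helps, without assigning a mechanism. Two weeks would be short for judging teratoma formation, but fits an early endpoint.

What about the host? NOD-SCID mice lack functional T and B cells, which removes adaptive rejection of pig cells just as it does for human ones. Residual innate immunity may cost some cells, but both sides face the same host, and any shelter the gel offers is part of the effect being measured. Ten pairs may miss a subtle benefit, though they are reasonable for one large enough to change your practice. Randomized sides and blind analysis deal with positional and scoring bias.

None of these concerns leaves a gap that an extra afternoon would usefully close. Keep the time and run the study as written.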